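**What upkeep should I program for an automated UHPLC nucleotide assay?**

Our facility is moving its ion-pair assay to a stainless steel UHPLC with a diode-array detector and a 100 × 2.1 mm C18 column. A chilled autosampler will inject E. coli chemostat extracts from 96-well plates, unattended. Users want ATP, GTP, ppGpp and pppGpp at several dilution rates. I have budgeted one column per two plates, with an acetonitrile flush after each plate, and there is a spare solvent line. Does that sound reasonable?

Put 50 mM EDTA, pH 8.0, on that spare line. Halfway through your first plate, ppGpp could already be eluting as a narrow peak overlapping a broad one, and automatic integration would undercount it. The likely culprit is divalent metal that gathers on the column and binds phosphate groups. Acetonitrile does little to shift it, and UHPLC has the same chemistry.

Program this sequence every 20–25 injections. I have scaled the suggested volumes to your column.

1. Make sure beforehand that the column is rated for pH 8.
2. Displace the buffer with 3 mL of 5% acetonitrile.
3. Deliver 3–4 mL of the EDTA solution.
4. Switch directly to 4–5 mL of 5% acetonitrile, because EDTA meeting strong solvent can precipitate.
5. Do your organic flush, then pump ion-pair buffer until retention stops drifting.

Splitting can start at 30–50 injections on conventional columns, but the timing is not established for your hardware. Benchmark ppGpp area, width and symmetry on the unused column, then put that standard in every tenth position and tighten the schedule if it changes. ATP and GTP are no substitute. Distortion that survives EDTA calls for a check for column damage.

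Before promising users all four compounds, run extracts spiked at chemostat levels. Low ppGpp and pppGpp may escape UV detection however well you maintain C18. If they do, offer a second run on a 5 µm, 150 × 4.6 mm strong anion exchanger, with isocratic 0.36 M ammonium phosphate (pH 3.4, 2.5% acetonitrile) at 1.5 mL/min and detection at 252 nm. Peaks move earlier as it ages, so spike every 10–20 runs.

Ask users for about five OD600 units for basal ppGpp, quickly filtered into cold acetic acid, plus frozen duplicates spiked before extraction. Calculate (spiked area − unspiked area) / pure standard area for each nucleotide, and divide its result by that fraction. Expect to lose about half the ppGpp.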